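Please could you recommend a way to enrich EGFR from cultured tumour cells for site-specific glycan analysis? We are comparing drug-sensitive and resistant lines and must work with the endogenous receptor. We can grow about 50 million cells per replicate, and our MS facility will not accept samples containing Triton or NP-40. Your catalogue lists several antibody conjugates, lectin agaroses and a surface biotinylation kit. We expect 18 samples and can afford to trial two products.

I would use immunoprecipitation and trial two covalently coupled, IP-validated anti-EGFR conjugates. Choose one against a linear epitope in the cytoplasmic region, where glycans are unlikely to affect binding, and one against a different epitope. Check that binding is independent of phosphorylation, which may differ between your lines. Lectins would bias the glycans you want to compare, while surface biotinylation alone leaves EGFR too impure.

For the trial, use these starting conditions:

1. Wash 50 million cells in cold PBS and lyse for 30 minutes on ice in 2 to 3 mL of 50 mM Tris, pH 7.4, 150 mM NaCl and 1% dodecyl maltoside with protease inhibitors. Confirm the detergent and cleanup with your facility first.
2. Clear at 16,000 g for 15 minutes, then rotate equal amounts of protein with beads carrying 20 to 30 µg of antibody overnight at 4 °C.
3. Wash three times with buffer containing 0.05% detergent and three times without, changing tubes for the last wash.
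4. Elute twice with 0.1 M glycine, pH 2.5, and neutralise. If EGFR stays on the beads, use warm 2% SDS without reductant.
5. Reduce, alkylate, remove detergent by SP3 or S-Trap, and digest with trypsin. Digest a portion with chymotrypsin to reach sites that trypsin covers poorly.
6. Keep a tenth for protein abundance and occupancy, enrich the rest by HILIC, and request stepped-energy HCD, plus EThcD for peptides with multiple sites.

Test both conjugates on a sensitive and a resistant line, including your lowest expresser. Blot the input, unbound fraction and eluate, aiming for at least 80% depletion and roughly 1 µg of recovered EGFR. A conformation- or glycan-dependent antibody may capture a subset with different occupancy, even far from its epitope, so compare the conjugates site by site and favour the more complete depletion if they disagree. Otherwise, choose on glycopeptide coverage. Then buy one lot for all 18 samples and balance the groups across batches.

If purity is poor, run the eluate on a gel and digest the 150 to 190 kDa region. Add biotinylation only if you specifically need surface receptor, since it excludes immature intracellular forms but costs yield.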